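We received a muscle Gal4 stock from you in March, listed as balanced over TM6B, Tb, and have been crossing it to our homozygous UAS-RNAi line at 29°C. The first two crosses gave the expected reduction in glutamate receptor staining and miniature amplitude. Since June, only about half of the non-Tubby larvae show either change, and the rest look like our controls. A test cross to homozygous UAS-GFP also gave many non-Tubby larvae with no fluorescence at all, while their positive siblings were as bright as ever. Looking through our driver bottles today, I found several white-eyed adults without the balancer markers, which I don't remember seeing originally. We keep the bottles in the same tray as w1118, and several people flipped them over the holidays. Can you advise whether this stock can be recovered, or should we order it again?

It can very probably be recovered, provided some flies still carry the driver. The likeliest explanation is contamination with w1118, which accounts for both the white-eyed, unbalanced adults and the non-Tubby larvae lacking Gal4. The fully bright GFP siblings show that the driver itself still works.

I would order a replacement now, as that is the least work, and rebuild the stock in parallel if you can't wait:

1. Collect about ten males with coloured eyes and the TM6B markers (extra shoulder bristles, from Tubby pupae). This assumes the driver carries the usual mini-white marker. Tubby alone is insufficient, because the balancer may now sit over a w1118 chromosome.
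2. Cross each male separately to virgins from a clean white-eyed balancer stock, such as TM3, Sb/TM6B, Tb.
3. After three days, move each male to UAS-GFP virgins. Keep only lines in which all the non-Tubby larvae show muscle fluorescence, scoring at least 20.
4. From the corresponding balancer crosses, collect males and virgins that are Tubby, have coloured eyes and are not Stubble. Intercross them within each line.
5. Retest two or three lines with GFP, then confirm the loss of receptor staining with your RNAi.

Allow about five to six weeks at 25°C. If no balanced males pass, unbalanced males with coloured eyes will also do, although only half their offspring may inherit the driver. If none gives fluorescence, use the replacement. Simply removing white-eyed flies won't clean the bottles, because heterozygotes still have coloured eyes.

Treat the RNAi data since June as a mixture of genotypes, and repeat those experiments, since selecting larvae by their phenotype would bias the result. The first two crosses are probably sound. It is also worth checking the w1118 and neighbouring stocks for stray markers. In future, keep a separately flipped backup in another tray and check eye colour and balancer markers before collecting virgins.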